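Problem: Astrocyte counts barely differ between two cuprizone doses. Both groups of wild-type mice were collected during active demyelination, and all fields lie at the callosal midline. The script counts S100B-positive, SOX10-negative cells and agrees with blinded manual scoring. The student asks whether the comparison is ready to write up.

Rejecting these counts because S100B can miss astrocytes would waste usable data. That concern arises in the lateral corpus callosum, where a third or more may go unlabeled and a real difference could be hidden. These fields come from the demyelinating midline, where S100B marks nearly all GFAP-positive cells. Oligodendroglia are already excluded, and the scoring has been checked. Keep the counts, average them per mouse, and compare doses as usual. Report the difference in S100B-positive astrocyte density with its confidence interval.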